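A day's soak in water lets dried, alkali-treated cellulose accept grafted polymer chains. Without it, almost nothing attaches, probably because drying has shut the pores leading to the reactive sites. Perfectly usable fiber appears inert.

Likewise, calcium dye injected under a mouse kidney's capsule barely labels the collecting ducts, probably because little reaches them. Their cells seem silent unless dye is delivered locally by pipette. In both cases, inaccessibility passes for unresponsiveness.

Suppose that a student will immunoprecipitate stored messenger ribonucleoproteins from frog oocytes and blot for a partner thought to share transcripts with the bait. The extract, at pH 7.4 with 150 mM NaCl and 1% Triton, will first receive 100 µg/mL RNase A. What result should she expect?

Her reagent must also enter a structure before acting, and whatever it cannot reach will remain unchanged. The stored RNA corresponds to the hidden grafting sites or the unlabelled ducts. Her partner may therefore persist and seem RNA-independent even if her hypothesis is correct.

Some particles from cultured cells do resist this digestion at 150 mM NaCl, probably because they are compact. Whether hers do needs testing. She should digest at 450 and 600 mM as well, and, because salt can itself strip off partners, include a no-RNase sample at all three concentrations. An exposed bridge should break in every digest, whereas a protected one should weaken only in the saltier digests, while their controls hold.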